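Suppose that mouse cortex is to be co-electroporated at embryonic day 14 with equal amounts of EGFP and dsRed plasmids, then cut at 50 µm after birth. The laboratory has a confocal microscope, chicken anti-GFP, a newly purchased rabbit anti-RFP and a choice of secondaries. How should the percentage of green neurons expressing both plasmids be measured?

Staining would entrust the distinction between two targets to a reagent of unknown selectivity. If a probe recognises both, everything carrying the wrong target joins the overlap. Here, any anti-RFP bound to EGFP would raise apparent co-expression, and nobody would object, because co-electroporation is expected to give high overlap.

Some rabbit anti-RFP antibodies do recognise EGFP, although many are specific and the strength of the effect in sections is uncertain. EGFP-only cells then appear double-positive, while dsRed-only cells remain red-only. Even near-complete overlap therefore proves nothing by itself.

Electroporate additional embryos with each plasmid alone. Fix, stain and image them exactly like the experiment, with all antibodies present. Measure red signal in EGFP-only neurons from dimmest to brightest. If it is present but vanishes when anti-RFP is omitted, replace that antibody and repeat. Count only with thresholds that leave EGFP-only cells red-negative and dsRed-only cells detectable.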